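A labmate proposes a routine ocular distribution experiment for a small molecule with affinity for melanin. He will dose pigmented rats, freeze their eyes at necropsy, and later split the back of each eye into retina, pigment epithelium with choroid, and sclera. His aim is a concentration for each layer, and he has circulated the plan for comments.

Fix each freshly removed eye for 90 minutes in 2 mL of 10% neutral buffered formalin at room temperature before separating anything. The retina then comes off nearly free of pigment. Frozen eyes appear to leave more, and even traces inflate retinal values for this kind of drug.

Because fixation can cut concentrations, sometimes by half, he should compare weights and drug amounts in undivided posterior segments from fixed and fresh fellow eyes of about three dosed rats, assaying the formalin too. He should then report fixed retinas as approximate, with any bias stated.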